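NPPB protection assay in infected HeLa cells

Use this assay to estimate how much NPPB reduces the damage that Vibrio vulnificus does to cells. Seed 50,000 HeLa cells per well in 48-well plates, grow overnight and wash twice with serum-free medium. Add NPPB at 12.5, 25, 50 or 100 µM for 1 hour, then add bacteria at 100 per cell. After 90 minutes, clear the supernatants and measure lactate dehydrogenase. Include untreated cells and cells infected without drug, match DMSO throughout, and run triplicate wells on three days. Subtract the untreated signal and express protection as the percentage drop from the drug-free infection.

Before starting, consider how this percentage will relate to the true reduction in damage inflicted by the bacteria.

Let's follow the signal: bacteria rupture membranes, LDH escapes, and we measure its activity. What else could move that number?

First, NPPB blocks host chloride channels and can uncouple mitochondria, and serum-free medium leaves more drug free. But exposure lasts only 2.5 hours, too short for growth differences to matter and probably for much lysis. If the drug lysed 5% of cells while infection lysed 60%, we would understate protection by roughly eight points at most. Channel blockade could also slow osmotic rupture, but that would be real protection during this window, although not an action on the bacteria.

Second, NPPB travels into the enzyme assay. It is yellow, but absorbs mainly well below the usual 490 nm formazan reading, and we have no particular reason to expect substantial LDH inhibition. Adding it to cell lysate would check both. DMSO and washing are matched, and clearing removes the bacteria.

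So we should expect the percentage to track the true reduction in lytic damage at 90 minutes reasonably well. Drug-only wells would confirm that toxicity at 100 µM is small. We can run the assay as planned, remembering that it measures protection without showing whether NPPB acts on bacterium or host.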